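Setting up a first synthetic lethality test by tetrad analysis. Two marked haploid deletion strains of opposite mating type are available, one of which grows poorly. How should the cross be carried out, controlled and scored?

Make the double heterozygote, dissect at least 20 to 40 tetrads, and ask whether the spores that should be double mutants are the ones that die. The deletions ideally need different markers, such as kanMX and natMX, and the same background. If they share a marker, swap one or genotype by PCR.

- Confirm both deletions by PCR. Take the sick parent fresh from the freezer, avoiding unusually large colonies, which may carry suppressors.
- Mix the parents on YPD overnight at 25 to 30°C, then select diploids on both drugs (200 µg/ml G418 and 100 µg/ml nourseothricin). Keep two independent diploids.
- Grow them on fresh rich medium, then sporulate in 1% potassium acetate with required supplements at 25°C for three to seven days.
- Digest with about 0.5 mg/ml Zymolyase 20T in 1 M sorbitol for around ten minutes at 30°C, and dissect onto drug-free YPD.
- Incubate for five to seven days, photograph, and replica plate to score each marker and mating type.

As controls, cross each parent to wild type and dissect in parallel. Look for high viability, 2:2 marker segregation and slow growth that tracks with the deletion.

Infer the genotypes of dead spores from their sisters, assuming 2:2 segregation. With synthetic lethality, you should see these patterns:

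- Parental ditypes give four living single mutants.
- Tetratypes give one wild type, both singles and one dead spore.
- Nonparental ditypes give two wild types and two dead spores.

Unlinked genes give roughly 1:4:1, with fewer tetratypes if both are near centromeres. Twenty or more inferred doubles, all dead while the singles mostly survive, is convincing for that medium and temperature. Tiny viable doubles indicate synthetic sickness only if they are worse than the singles' combined defects predict.

Examine dead spores microscopically to distinguish failed germination from later arrest. If the sick single is poorly recovered, try dissecting onto synthetic complete at 25°C, since the occasional mutant dies on YPD but grows there. To confirm lethality, or if the sick single still germinates badly, repeat with its wild-type gene on a URA3 plasmid. Doubles should then survive but fail on 5-FOA, while singles grow.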